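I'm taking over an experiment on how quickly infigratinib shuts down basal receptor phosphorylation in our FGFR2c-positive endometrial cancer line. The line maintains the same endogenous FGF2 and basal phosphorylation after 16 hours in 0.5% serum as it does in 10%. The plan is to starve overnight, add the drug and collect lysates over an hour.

Starvation would be a problem if it drained the cells' FGF2 and basal signal, as it does in one endometrial line, where it hides a probable loop despite a working FGF2 control. Since labs get differing results, I'd check an unfamiliar line for both in full and low serum. For ours, that question is already answered: ligand and phosphorylation persist. I will have signal to inhibit, with fewer serum factors to complicate it. I'll starve overnight as planned and run the time course with matched vehicle wells.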